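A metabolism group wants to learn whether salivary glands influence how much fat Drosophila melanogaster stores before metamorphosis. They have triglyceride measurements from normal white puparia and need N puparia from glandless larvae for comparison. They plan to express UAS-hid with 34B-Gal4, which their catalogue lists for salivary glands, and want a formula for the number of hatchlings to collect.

Begin with how a sample arises. Hid kills cells wherever Gal4 is sufficiently active. Let a be the probability that a hatchling escapes fatal damage outside the glands, and b the probability that it then feeds and pupariates without them. The fraction pupariating is p = ab, so H hatchlings give an expected Hab puparia.

For 34B, as for AB1, C147 and T155, hid leaves no surviving larvae. With p effectively zero, raising H achieves nothing. Yet glandless larvae can pupariate on soft food, so b need not be zero. The likely failure lies in a, although that is an inference from lethality.

The first requirement is therefore a different driver. GawB-derived hsp70-Gal4, left without heat shock, is active in the glands during all three instars, with no reporter detected elsewhere. Obtain that particular construct, for example the third-chromosome insertion, and confirm its pattern at each instar with UAS-nuclear-GFP under your rearing conditions. Then cross it to a line bearing UAS-hid plus the reporter.

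Heat can induce this driver everywhere and so reduce a. It follows that animals should live at 25°C from egg laying onward and never encounter 30°C. That forbids heat shocks and Gal80ts shifts at or above this temperature, while 29°C is specific but marginal.

To protect b, compensate for the lubrication that saliva probably provides. Offer newly made, continually moist paste of approximately equal parts dry yeast and water, to controls as well.

A survivor is useful only if ablated. Require undetectable glands with hid, conspicuous glands with the reporter alone, and no green nuclei elsewhere. Any other candidate driver must meet the same conditions.

Finally, p has no established value, so estimate it in a pilot and take its lower confidence limit, L. Then collect H ≥ N/L hatchlings. This formula says nothing about delay, the time of gland loss or expression in dispensable tissues, so examine those before interpreting fat stores.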